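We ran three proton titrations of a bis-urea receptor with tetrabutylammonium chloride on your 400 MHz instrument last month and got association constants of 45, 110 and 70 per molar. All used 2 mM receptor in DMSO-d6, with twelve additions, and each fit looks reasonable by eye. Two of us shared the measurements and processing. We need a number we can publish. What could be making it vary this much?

My best bet is too little saturation, which lets the constant trade off against the limiting shift. At 70 per molar, ten equivalents binds under 60% of your receptor. Processing differences, such as following different protons, come next, then variable water content or chloride concentration, since both salt and DMSO are hygroscopic.

First, have one person refit all three identically, fitting NH and aromatic shifts together with dilution included. Fit each proton separately as a check, but don't average those constants, since small or nearly linear shifts can give extreme values. If the three shared fits converge, it was processing. Otherwise, compare final chloride concentrations and water peaks, and check for systematic residuals suggesting a second chloride binds.

For publication, run three independent titrations to about 100 mM chloride, using vacuum-dried salt dissolved in the receptor solution, fresh solvent and a fixed temperature. Report the mean and standard deviation, and the protons fitted. Your present results support only 75 ± 33 per molar.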